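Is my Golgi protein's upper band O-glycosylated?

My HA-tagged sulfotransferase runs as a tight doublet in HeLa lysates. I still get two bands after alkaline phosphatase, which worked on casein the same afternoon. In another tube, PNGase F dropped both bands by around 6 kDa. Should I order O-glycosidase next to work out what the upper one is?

First try your two enzymes in succession, because together they can merge a doublet that neither merges alone. Casein only proves your phosphatase works. On your protein, sugars or folding may block access, or sugars may disguise the shift.

Denature, quench the SDS with NP-40, and digest with PNGase F. Then incubate half with phosphatase and half with buffer, without phosphatase inhibitors, and load them side by side. Merging without signal loss suggests phosphorylation. Evidence for this trap is thin, so verify that adding phosphatase inhibitors prevents any merging you see.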